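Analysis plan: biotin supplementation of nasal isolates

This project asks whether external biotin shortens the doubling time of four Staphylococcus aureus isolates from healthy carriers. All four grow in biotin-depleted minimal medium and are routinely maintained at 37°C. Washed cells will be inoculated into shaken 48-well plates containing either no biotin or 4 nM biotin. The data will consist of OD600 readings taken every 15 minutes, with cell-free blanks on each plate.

The primary comparison will be made at 30°C over about 40 hours, with secondary comparisons at 37°C and 45°C. Testing at 37°C alone could miss a real benefit, because biotin synthesis need not limit growth at the optimum. We will regress ln(blank-corrected OD) on time within each exponential phase and compute doubling time as ln2/slope. Treatment differences will be estimated for each isolate and temperature, without pooling temperatures. Because findings vary among laboratories, anyone following this plan should verify the pattern with independent cultures of their own isolates.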